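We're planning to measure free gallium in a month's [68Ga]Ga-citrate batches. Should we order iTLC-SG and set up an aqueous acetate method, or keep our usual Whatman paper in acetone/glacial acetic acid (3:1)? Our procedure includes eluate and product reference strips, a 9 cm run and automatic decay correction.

Decay during scanning is the familiar objection, but your correction handles it.

Paper does raise the question of whether an impurity could be hiding at the product's position. That happens on protein blots, where newly made FRNK can be mistaken for a similarly sized piece of focal adhesion kinase. In aqueous acetate, paper can send part of the free gallium to Rf 0.95 with the citrate, flattering the purity. That is the reason for using iTLC-SG with that buffer.

Your solvent, however, contains no aqueous acetate buffer. In acetone/glacial acetic acid, free gallium runs near 0.3 and product near 1, so the overlap is absent. Labs report mixed results with these separations, and reading your usual reference strips provides the local check. Keep the paper, and integrate the two regions as you normally would.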